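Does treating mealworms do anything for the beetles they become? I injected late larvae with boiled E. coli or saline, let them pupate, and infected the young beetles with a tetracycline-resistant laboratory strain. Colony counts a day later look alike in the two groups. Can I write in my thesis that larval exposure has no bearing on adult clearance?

**Best answer:** Not yet. A stimulus apparently has to last through metamorphosis, and boiled cells may disappear too soon. Repeat with live, tetracycline-sensitive E. coli as your main treatment, alongside untreated, sterile-medium, boiled-cell and undegradable-bead groups. Plate challenged beetles on tetracycline so that leftover larval bacteria are not counted. If live cells and beads lower the loads while boiled cells do not, persistence is a likely explanation. This advice rests on limited mosquito evidence, so those groups are also your check that it holds in beetles.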